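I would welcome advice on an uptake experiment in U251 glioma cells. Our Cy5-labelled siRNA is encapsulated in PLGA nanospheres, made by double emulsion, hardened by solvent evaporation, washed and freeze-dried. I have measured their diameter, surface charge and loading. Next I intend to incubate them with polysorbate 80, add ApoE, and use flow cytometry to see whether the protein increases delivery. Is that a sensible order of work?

Go ahead with polysorbate 80 followed by ApoE. That sequence becomes a hazard when the carrier is an electrostatic polyplex, such as siRNA mixed with PEI, where surfactant can wipe out uptake despite reassuring size and charge. Your siRNA sits inside a hardened PLGA matrix, and precoating is well established for solid particles of that kind.

Resuspend the spheres and stir them with 1% polysorbate 80 for 30 minutes, a customary starting condition. Spin them down to remove excess surfactant, resuspend in buffer, and incubate with ApoE for an hour. Wash a portion and run it on SDS-PAGE next to pure ApoE to confirm adsorption. Recheck diameter and loading so that you can give every well the same siRNA dose.

For the cells, prepare bare spheres, spheres with surfactant only, fully coated spheres and an untreated control. Wash well and account for surface-bound signal, for example by inspecting confocal sections. The difference between the surfactant-only and fully coated groups will tell you what ApoE contributes.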